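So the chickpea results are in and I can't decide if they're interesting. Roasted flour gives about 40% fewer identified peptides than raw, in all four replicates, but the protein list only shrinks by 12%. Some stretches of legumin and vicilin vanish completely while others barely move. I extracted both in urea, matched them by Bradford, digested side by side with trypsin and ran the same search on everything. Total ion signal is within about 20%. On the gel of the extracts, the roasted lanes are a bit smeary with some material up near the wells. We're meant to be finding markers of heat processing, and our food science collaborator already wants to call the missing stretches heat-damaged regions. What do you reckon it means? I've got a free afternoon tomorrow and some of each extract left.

It's interesting, and my best bet is Maillard modification. Roasting modifies lysine and arginine, blocking trypsin and shifting peptide masses beyond what your search recognizes. Proteins stay listed through their surviving peptides. The gel also suggests cross-linking or aggregation, which could make some regions harder to digest. For now, I'd call them "regions with reduced peptide detection after roasting".

Spend tomorrow mainly on the existing data. First, extract ion chromatograms for a dozen missing peptides, normalized to stable peptides from the same protein, to check that they really drop and weren't just skipped for fragmentation. Then search both groups allowing four missed cleavages, with hexose (+162.053) and carboxymethylation (+58.005) on lysine, methylglyoxal hydroimidazolone (+54.011) on arginine, and methionine oxidation. An open search can catch other changes. Modified peptides rising where their unmodified counterparts fall would be good evidence.

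Meanwhile, run both extracts on a gel with and without DTT. High-mass material surviving SDS and reduction suggests non-disulfide cross-links, which these searches will miss. If the gaps remain unexplained, start a Glu-C or chymotrypsin digest of both extracts, since restored coverage would point to blocked tryptic sites.

Your best marker candidates are modified peptides that rise in all four replicates, though reproducible losses could also work. Validate either with independent roasting batches and a time course.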